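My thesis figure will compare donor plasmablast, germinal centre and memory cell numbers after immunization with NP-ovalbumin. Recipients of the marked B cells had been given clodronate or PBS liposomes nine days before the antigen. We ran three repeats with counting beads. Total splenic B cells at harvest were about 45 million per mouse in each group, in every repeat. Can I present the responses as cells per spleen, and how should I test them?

Cells per spleen is the standard readout, and its weakness is that it blends a specific response with any change in the overall B cell population. That matters when clodronate shrinks the population, because all donor subsets can then look impaired together. In that case, you would divide each subset by total B cells, after checking donor behaviour in unimmunized recipients.

Your groups both have about 45 million B cells, so go ahead with absolute counts. Dividing by essentially the same number would leave the fold changes as they are.

For each mouse, calculate subset events ÷ bead events × beads added, then divide by the fraction of the spleen stained. Make sure the gate retains CD138-positive plasmablasts with dim CD19. Test log counts for a treatment effect, blocking on repeat, and display individual animals. Adding each subset's percentage of donor cells will help readers judge selectivity.

Put the B cell totals in a neighbouring panel. Experience with clodronate is mixed between laboratories, so check those totals again in future cohorts.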